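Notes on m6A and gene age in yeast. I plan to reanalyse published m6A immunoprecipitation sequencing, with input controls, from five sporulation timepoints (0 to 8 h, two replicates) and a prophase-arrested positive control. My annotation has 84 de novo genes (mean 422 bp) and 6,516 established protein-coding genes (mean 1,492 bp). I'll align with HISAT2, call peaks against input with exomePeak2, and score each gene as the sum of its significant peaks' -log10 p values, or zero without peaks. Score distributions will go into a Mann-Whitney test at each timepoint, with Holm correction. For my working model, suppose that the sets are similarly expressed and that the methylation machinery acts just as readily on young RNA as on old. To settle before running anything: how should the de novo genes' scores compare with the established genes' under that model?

Let's put two genes on the board, one of 422 bp and one of 1,492 bp, with equal expression and the same chance of methylation at each suitable motif. The short one has about 28% as much sequence, so we expect fewer motifs and fewer modified sites. Our score adds up peaks, so the long gene has more chances both to escape zero and to collect several terms. Calling against input corrects for RNA abundance, but leaves that difference in opportunity intact.

How big is it? As a rough illustration, suppose established genes average 0.3 detectable peaks during meiosis. Scaling by length gives de novo genes about 0.085, so roughly 26% and 8% of the sets would score above zero. With 84 genes against 6,516, that gap could give a significant Mann-Whitney result even after Holm correction, although both medians would be zero.

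We should ask whether peak position rescues us. Yeast m6A favours the 3′ end, which every transcript has, and untranslated regions make transcript lengths less unequal than ORF lengths. Both soften the effect, so we shouldn't predict an exact 3.5-fold gap. To erase it, though, methylation would have to be nearly a fixed allowance per transcript, whereas sites also occur within coding sequence and depend on available motifs.

So under our model, we should expect de novo genes to score lower, with more zeros, most clearly around meiotic prophase and in the arrested control. At 0 h, with little methylation, the sets may be indistinguishable. A significant deficit would therefore not show that young RNA is a poorer substrate. To test that, we should compare each de novo gene with established genes matched for transcript length and input coverage, or model methylation per adequately covered motif, allowing for distance from the 3′ end. Dividing scores by length won't suffice, because the excess zeros remain.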